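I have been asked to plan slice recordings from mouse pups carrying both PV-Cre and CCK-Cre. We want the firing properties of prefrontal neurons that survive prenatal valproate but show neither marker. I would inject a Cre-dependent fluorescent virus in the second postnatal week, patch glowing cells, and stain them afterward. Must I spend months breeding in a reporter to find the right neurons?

Marker staining would make them look unreachable, but these pups have extra marker-negative neurons containing Cre, which perhaps outlives its transcript. That gives the virus a way to label them.

I'll stain Cre against both markers, protein and RNA separately, in about three exposed and three unexposed pups at injection age. Falling Cre would send me toward earlier surgery. If totals match and the marker-negative fraction grows, I'll skip the breeding, promptly pilot a fast vector, and keep recordings from marker-negative cells for comparison with controls.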